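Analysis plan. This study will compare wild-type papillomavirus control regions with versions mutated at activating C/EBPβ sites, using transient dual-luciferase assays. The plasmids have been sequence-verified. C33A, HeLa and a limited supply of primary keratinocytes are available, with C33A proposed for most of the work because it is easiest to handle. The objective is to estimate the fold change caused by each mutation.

Host qualification will precede estimation. We anticipate reductions of up to about fourfold in HeLa and keratinocytes but little change in C33A, whose low levels of the SWI/SNF ATPases BRM and BRG1 may limit activation. Replication cannot recover an effect that the host does not produce. Because reports conflict and the mechanism is unconfirmed, a pilot will check all three hosts.

We will record BRM, BRG1 and C/EBPβ isoform levels. A host qualifies only if a reference activating-site mutant loses activity in it. Stimulation by overexpressed LAP will not count, as it may be indirect.

The endpoint is the log2 mutant/wild-type ratio of areas under normalized DNA titration curves. Hosts will never be pooled. Each will receive approximately 8(s/d)² + 2 independent experiments, where s is its pilot standard deviation and d its target log2 effect, giving 80% power at two-sided 5%.

Equivalence requires a 90% confidence interval for the ratio within our chosen margin of 0.8 to 1.25. Such a result will be labeled cell-type dependent if binding is abolished in vitro and the same plasmids differ in a qualified host.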